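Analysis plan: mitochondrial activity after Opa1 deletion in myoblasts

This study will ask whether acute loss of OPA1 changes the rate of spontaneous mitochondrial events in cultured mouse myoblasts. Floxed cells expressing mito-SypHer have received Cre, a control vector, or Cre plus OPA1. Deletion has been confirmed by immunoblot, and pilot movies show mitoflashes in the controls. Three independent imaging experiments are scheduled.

We will report two primary outcomes per cell: depolarizations per minute and the proportion accompanied by a flash. A flash is a pH response to depolarization, so flash counts alone would make loss of that response look like loss of the events.

TMRM and SypHer will be captured together at 37°C, at 1 Hz or faster. An analyst viewing only TMRM will identify rapid, reversible decreases exceeding baseline noise, treating each synchronous region as one event. SypHer will then be revealed to verify focus and score any rise above noise beginning within about one frame. Cells without events will contribute a zero rate and no proportion. We will seek 60–200 depolarizations per group.

A changed rate will indicate altered initiation, and a changed proportion will indicate an altered pH response, without identifying its mechanism. Rescue will be assessed on both outcomes.

Published findings are inconsistent and may not extend to myoblasts. Interpretation will therefore require that around 90% or more of control depolarizations flash, and that all groups are healthy and give adequate signals from both probes.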